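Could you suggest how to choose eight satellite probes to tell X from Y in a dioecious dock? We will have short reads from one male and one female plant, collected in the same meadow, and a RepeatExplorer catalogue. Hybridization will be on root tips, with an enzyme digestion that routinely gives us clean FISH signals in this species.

Cell walls are the usual anxiety with plant FISH, but your digestion already handles them.

The harder matter is that you will be choosing landmarks from an inventory. An inventory lumps together all the places where something occurs, so plenty elsewhere can conceal a local surplus, variation elsewhere can imitate one, and a change of address goes unrecorded.

For you, elsewhere means the autosomes. In animals, ranking by sex ratio of abundance misses good probes and can put an autosomal polymorphism first, even with a huge excess. I suspect the same in dock, and mapping will test it.

Choose four probes without consulting the ratio. Favor any known from sex chromosomes in other docks or associated with ribosomal DNA, and include both top-abundance and middling tandem families, the latter around 0.1–0.25% of the genome. Allow up to four for families with male/female ratios of at least 2 or below 0.75, or with no female reads. Try abundant ones first, but retain scarce male-biased ones, which might be confined to Y. Then check signal positions in several plants of each sex, including both sequenced plants.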